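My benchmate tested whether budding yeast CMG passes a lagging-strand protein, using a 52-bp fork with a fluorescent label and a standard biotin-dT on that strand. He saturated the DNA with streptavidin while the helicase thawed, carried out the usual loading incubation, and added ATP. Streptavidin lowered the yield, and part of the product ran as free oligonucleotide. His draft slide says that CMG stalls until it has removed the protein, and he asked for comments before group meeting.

Both halves of that claim could come from the setup. The larger concern is that streptavidin was present during loading. On so short a fork, this alone can remove around half the product, probably by obstructing CMG's access.

He should repeat the assay by incubating bare forks with CMG and 0.1 mM ATPγS for two hours at 37°C, then saturating them with traptavidin, and then adding 2.5 mM ATP with excess biotin for 10 minutes at 30°C. Neighboring lanes should receive traptavidin before CMG or none at all. If late addition restores the yield, the deficit belongs to loading, although excluding a brief pause would take a single-turnover time course.

The free oligonucleotide does not prove removal either. Streptavidin escapes spontaneously from this attachment in double-stranded DNA, despite being stable on single strands. Traptavidin holds longer, but he should verify that with an enzyme-free biotin challenge of the intact fork, also for 10 minutes at 30°C. If loss remains substantial, he should reorder the strand with a PEG4 spacer.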